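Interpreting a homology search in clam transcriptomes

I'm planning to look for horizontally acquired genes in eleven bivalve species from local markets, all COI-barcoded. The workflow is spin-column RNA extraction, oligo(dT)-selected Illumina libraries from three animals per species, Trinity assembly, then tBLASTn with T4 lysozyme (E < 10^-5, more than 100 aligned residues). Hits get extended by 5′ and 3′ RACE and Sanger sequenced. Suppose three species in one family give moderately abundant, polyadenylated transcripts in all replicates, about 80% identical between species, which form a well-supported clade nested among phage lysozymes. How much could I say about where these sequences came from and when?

Filter feeders carry bacteria and phages, so contamination is the first alternative to weigh. It fits this pattern poorly. Oligo(dT) selection depletes bacterial and phage RNA, which generally lacks long poly(A) tails, and 3′ RACE can distinguish a real tail from internal priming. A laboratory contaminant should give nearly identical sequences scattered across unrelated samples. Microbes from food or water would be unlikely to supply moderately abundant transcripts in every replicate of three related species, differing by 20% yet forming their own clade. That is what an inherited gene diverging with its hosts looks like.

Nesting among phage lysozymes gives the direction of transfer, although it cannot distinguish a phage donor from a bacterium carrying a prophage. Genomic sequence linking the gene to clam flanking DNA would provide direct confirmation.

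You could reasonably conclude that these are very likely expressed bivalve genes of phage ancestry, acquired once, no later than the three species' last common ancestor. That is a minimum age, since other lineages may have lost or silenced the gene.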